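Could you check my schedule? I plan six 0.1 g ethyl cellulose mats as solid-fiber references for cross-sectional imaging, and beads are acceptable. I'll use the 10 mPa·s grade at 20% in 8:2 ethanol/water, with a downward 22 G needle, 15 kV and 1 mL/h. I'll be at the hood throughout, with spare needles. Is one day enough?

Clogging is the usual threat to such a timetable, but you'll be there to switch off and change needles. Your schedule does rest on a conventional speed, and that can waste time when a faster stable range lies beyond an unstable one. This solution has such a range at 100–150 mL/h, where the cone retracts and bead-free fibers form, probably because the feed beats drying at the tip.

That only helps if the product suits you, however. Fast-spun fibers are porous, and your references must be solid, which is what slow feeding gives. Stay at 1 mL/h. At about 0.2 g/h, each mat takes half an hour, so three hours of spinning plus changeovers fits comfortably into your day.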